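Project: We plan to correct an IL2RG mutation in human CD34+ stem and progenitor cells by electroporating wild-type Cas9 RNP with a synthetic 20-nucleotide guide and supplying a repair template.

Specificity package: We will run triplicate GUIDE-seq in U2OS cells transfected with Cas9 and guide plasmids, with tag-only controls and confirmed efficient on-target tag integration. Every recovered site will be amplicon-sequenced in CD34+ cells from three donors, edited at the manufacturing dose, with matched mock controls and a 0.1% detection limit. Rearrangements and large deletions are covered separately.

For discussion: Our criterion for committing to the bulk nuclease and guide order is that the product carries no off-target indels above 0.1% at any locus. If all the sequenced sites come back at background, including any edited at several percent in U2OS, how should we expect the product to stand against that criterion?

Plasmid expression in U2OS keeps Cas9 and guide present for days, whereas our CD34+ cells get a short RNP pulse. We therefore expect most off-target sites to be edited less in the product. If a site falls from several percent to below 0.1%, that is a drop of at least tens of times, and weaker sites behaving similarly would be far below our limit.

We can reasonably trust those negatives. Efficient on-target tag integration rules out a failed screen, tag-only controls identify spontaneous breaks, and matched mocks account for sequencing noise. Using the manufacturing dose also means we are not flattering the result with gentler editing.

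However, our criterion covers any locus, and we would have sequenced only what U2OS nominated. GUIDE-seq needs a break to capture a tag and then be sampled, so recovery becomes patchy for rare events, around the range we care about. Triplicates reduce chance misses, but share the same biases. A sequence could be poorly accessible or altered in U2OS and readily cut in progenitors, or a donor variant could improve the match. The transcribed guide may also differ from the synthetic one, since an added 5′ G can change mismatch tolerance. The drop at recovered sites thus need not apply everywhere, and a site being strongest in U2OS does not make it strongest in our product.

With wild-type Cas9, a full-length guide and a limit as low as 0.1%, one such site would be enough to fail us. We would be surprised by a heavily edited missed locus, but much less surprised by one at a few tenths of a percent.

We should expect a largely clean product, while being only moderately confident that it meets the criterion as worded. Before the bulk order, we should add the closest computationally predicted matches to the amplicon panel, including those created by common variants, whether or not GUIDE-seq recovered them. This uses the same donor DNA and tests sites chosen independently of U2OS. If those are also at background, we should place the order.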